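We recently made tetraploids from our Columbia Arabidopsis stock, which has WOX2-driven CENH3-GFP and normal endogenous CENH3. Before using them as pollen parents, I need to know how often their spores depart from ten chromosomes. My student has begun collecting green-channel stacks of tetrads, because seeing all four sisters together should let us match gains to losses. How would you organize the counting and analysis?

The natural approach is to count in thin-walled tetrads, but their green dots will not give you chromosome numbers. WOX2-driven labeling has not begun, and each spore typically holds an autofluorescent spot that passes for a centromere until it fades at the mid-uninucleate stage.

Have your student collect late uninucleate microspores instead. These are swollen and vacuolate, with one decondensed nucleus and no mitotic doublets. To locate them, compare bud series from the diploid stock and a plant lacking the transgene, using one microscope configuration. The right stage shows clear reporter dots after the background spot has vanished. Success elsewhere has been uneven, so treat this as a test of whether the assay works for you.

For both tetraploids and diploids, aim to score three sets of at least 100 complete nuclear stacks. Tetraploids should peak at ten. Higher counts are good evidence of gains, but lower counts combine real losses with merged centromeres. Calling every nine-dot spore aneuploid would overstate the problem, so confirm losses with meiosis II spreads and inspect tetrads for micronuclei.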